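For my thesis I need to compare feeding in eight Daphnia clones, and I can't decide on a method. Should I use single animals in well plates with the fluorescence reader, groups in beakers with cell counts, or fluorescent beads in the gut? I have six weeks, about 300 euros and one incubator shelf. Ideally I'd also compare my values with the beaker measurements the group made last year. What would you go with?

I'd use single animals in plates, which gives cheap replication on one shelf, plus a beaker comparison.

1. Start all clones now under identical conditions. Meanwhile, pilot 24-well plates with 2 mL per juvenile for about three hours in darkness, aiming for 20 to 40% depletion. Check fluorescence against cell counts.
2. In weeks three and four, test 15 same-aged animals per clone across three days, with every clone and animal-free controls on each plate. Remove and measure the animals, then resuspend and read in black plates.
3. In week five, run three clones in both plates and last year's beaker setup, since vessels affect rates. Match last year's beaker diameter and fill depth, because Daphnia tend to swim more slowly and clear less in deeper, narrower water, even at equal volume. Keep week six spare.

Choose beakers throughout if matching last year is essential or the pilot is too noisy. Beads suit particle selection questions better.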